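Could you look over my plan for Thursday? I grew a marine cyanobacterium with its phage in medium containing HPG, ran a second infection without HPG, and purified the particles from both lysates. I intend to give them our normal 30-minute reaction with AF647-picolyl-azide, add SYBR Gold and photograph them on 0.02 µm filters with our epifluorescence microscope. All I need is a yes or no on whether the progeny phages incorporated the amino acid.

Single virions give signals close to the detection limit of a flow cytometer, so labeling that looks fine on a slide can be too faint for sorting. That is why virus sorts are best begun with six hours of oxygen-free reaction and 0.1 µM dye. Your readout, however, is a microscope, which gathers light from stationary particles for far longer. Half an hour is normally adequate for that, so keep your plan.

Make the cocktail fresh and react both preparations side by side, protected from light. Wash away free dye, counterstain, filter and mount with antifade. Find the particles in the SYBR Gold channel, then photograph AF647 using the same exposure and gain for both preparations across several fields.

Your answer is yes if DNA-stained dots from the HPG infection also show AF647 clearly above those from the other infection. Pay attention to that control, because leftover photosynthetic pigments from the host can glow in the same channel, and disregard red spots that lack the DNA stain.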